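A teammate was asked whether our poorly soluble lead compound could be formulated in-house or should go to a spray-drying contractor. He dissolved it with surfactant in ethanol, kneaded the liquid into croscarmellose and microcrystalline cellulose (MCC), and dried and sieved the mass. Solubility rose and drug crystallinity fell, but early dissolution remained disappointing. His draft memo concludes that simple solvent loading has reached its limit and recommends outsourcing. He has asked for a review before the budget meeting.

Release from a solvent-loaded powder depends partly on which solids were present during drying. Drying with MCC can put it behind or ahead of a dry blend, and good solubility with little crystallinity does not ensure speed. The memo therefore judges solvent loading from a single order of addition. Where that order is the obstacle, adding MCC last can roughly double early release, even when more surfactant achieves nothing.

Before recommending a contractor, he should do the following.

1. Dissolve one part compound with 0.25–0.75 parts polyoxyl 40 hydrogenated castor oil in as little ethanol as possible.
2. Knead this into about 2.5 parts croscarmellose with no MCC present. This is the essential change.
3. Dry for one day at 40 °C and retain granules of roughly 0.3–0.85 mm.
4. Add dry MCC until Carr's index, 100 × (tapped density − bulk density) / tapped density, is near 20% or lower. This may take around ten parts.
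5. Compare early dissolution with both a dry blend and an identical composition dried with MCC, using the same sieve fraction.
6. Set the surfactant level from the early time points.

If the material dried with MCC is equally soluble but slower, he can look for matrix-like aggregates by electron microscopy. He can also check for raised cellulose crystallinity, estimated as 100 × (I22.5 − I18) / I22.5 from X-ray intensities at those 2θ angles with copper radiation. Neither sign proves a cause.

The comparison is necessary because laboratories have reached conflicting results, and this recipe's evidence extends only to ezetimibe in a surfactant-containing medium. Other media, soluble fillers, less MCC or finer granules could change the ranking, and benefits in vivo may be smaller. If any preparation meets the release target, in-house work remains an option. If none does, his case for outsourcing is much stronger.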